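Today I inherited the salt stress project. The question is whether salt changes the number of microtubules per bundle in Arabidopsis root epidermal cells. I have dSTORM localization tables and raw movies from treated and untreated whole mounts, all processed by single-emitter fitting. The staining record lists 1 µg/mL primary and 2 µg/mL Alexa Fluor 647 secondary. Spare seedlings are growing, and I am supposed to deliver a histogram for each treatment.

Counting requires resolved neighbors, and I doubt that 2 µg/mL secondary allows it. Light that reaches past the wall also excites dye outside the focal plane, and heavily stained bundles produce simultaneous blinks that get fitted as one. The thickest bundles would suffer most, which could hide a salt effect.

I will inspect the movies for haze and overlap first. If either is there, I need fresh staining, because filtering tables cannot recover unresolved molecules. With the primary unchanged, I will try the secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL. I want the most precise localizations that still trace whole filaments, likely at 0.04-0.1 µg/mL. Going too low would break up the filaments and spoil the counts again. Not every lab finds the same benefit, so I will judge the new movies against the old ones.

Before counting, I will look for single microtubules 50-60 nm wide and separable pairs about 70 nm apart. Both treatments will then get identical staining as whole mounts, and I will note that closer neighbors may still merge.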